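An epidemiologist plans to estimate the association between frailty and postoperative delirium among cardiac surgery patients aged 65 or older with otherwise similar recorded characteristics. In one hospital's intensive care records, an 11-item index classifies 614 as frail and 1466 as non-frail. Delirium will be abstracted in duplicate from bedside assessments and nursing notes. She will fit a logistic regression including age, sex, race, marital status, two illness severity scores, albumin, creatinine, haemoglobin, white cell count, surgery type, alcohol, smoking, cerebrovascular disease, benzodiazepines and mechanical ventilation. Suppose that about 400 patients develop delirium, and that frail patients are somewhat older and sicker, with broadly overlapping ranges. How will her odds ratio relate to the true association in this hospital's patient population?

The first thing I'd ask is whether these data have what logistic regression relies on, namely enough events and comparable patients in both groups. About 400 events for roughly 20 to 25 coefficients should leave only a few percent of small-sample inflation in the log odds ratio. The broad overlap means that the model compares similar patients with little extrapolation. To manufacture a substantial association, it would have to misrepresent age or severity badly, which is unlikely with groups that differ only somewhat.

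The choice of covariates could also matter. Ventilation and benzodiazepines may lie between frailty and delirium, so adjusting for them could understate a total causal effect. But she wants the association among patients with otherwise similar recorded characteristics, and that is what this model estimates. Unmeasured causes likewise limit a causal reading without invalidating her stated comparison.

Then there is the index. The familiar 11-item version was developed on preoperative surgical registry data, and assumes that its items predate the outcome. If hers uses discharge codes, and postoperative delirium can count as impaired sensorium, some patients would become frail because of their delirium, inflating the odds ratio. That requires delirium to be coded, included in her mapping and decisive for the threshold. Nothing you describe establishes that, and a look at the item definitions will settle it.

I would expect her odds ratio to be an approximately unbiased estimate of the true adjusted association in this hospital, differing mainly by sampling error. A rough standard error is 0.13 on the log scale, giving a 95% interval of about 1.3-fold either way, so an estimate of 1.8 would span roughly 1.4 to 2.3. It will probably be smaller than the crude odds ratio. With delirium at about 19%, it will also lie somewhat further from 1 than the corresponding risk ratio.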